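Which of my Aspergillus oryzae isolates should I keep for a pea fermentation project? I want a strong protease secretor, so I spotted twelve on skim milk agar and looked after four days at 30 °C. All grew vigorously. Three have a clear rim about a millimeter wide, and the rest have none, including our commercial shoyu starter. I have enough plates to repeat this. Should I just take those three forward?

Most people would keep those three, or repeat the test and look earlier. Neither is dependable. A. oryzae can advance over its halo as the halo forms, so your rims may reflect slower spreading as much as stronger secretion. On an earlier day, there may be too little enzyme to give a readable zone.

**Repeat with three days at 30 °C followed by seven days at 4 °C.** Chilling all but stops the colony, yet the enzyme it has already secreted goes on diffusing and breaking down protein. That gives the clearing time to move out from under the mycelium.

Use equally deep replicate plates with one nitrogen source, and skip nitrate if you want to see weak producers. Inoculate each with about 1,000 conidia. When the three warm days are up, outline the colonies with a marker, take photographs, and refrigerate everything in a closed box to limit drying. On day 10, measure across the colony (C) and across the whole cleared zone (H). Report both numbers and the halo width, (H − C)/2. Should you switch to casein agar, flood it with 0.4 M trichloroacetic acid immediately before measuring. This precipitates the remaining protein and finishes the assay.

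Try a few plates first, because the schedule rests on little evidence and may not separate similar isolates. Photograph them during refrigeration to verify that growth stays inside the outlines, a known producer develops a halo, and an uninoculated plate remains milky. Reduce the warm period if colonies nearly fill the dishes, then treat all twelve identically. The method will not suit anything that keeps spreading in the cold.

Finally, test your finalists' culture supernatants at the fermentation's pH and temperature. Refrigerated plates can flatter enzymes that travel easily or tolerate cold, and secretion on peas may differ. An isolate with no ring may still make protease.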